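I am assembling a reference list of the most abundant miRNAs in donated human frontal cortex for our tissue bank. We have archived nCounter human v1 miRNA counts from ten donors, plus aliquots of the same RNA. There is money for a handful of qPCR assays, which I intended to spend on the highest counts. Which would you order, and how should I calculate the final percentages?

Order miR-124, plus at least two well-counted miRNAs as anchors. Cortex should contain plenty of miR-124, but v1 can miss it, and confirming only high counts would never reveal that. The limited evidence comes from cultured cells, so compare qPCR with your own unfiltered counts.

If it proves abundant but uncounted, multiply each anchor's normalized count by 2^(anchor Cq − miR-124 Cq), donor by donor. Substitute the mean of those estimates and recalculate every percentage, because the old totals were too small. Flag the value as an approximate qPCR estimate and report the spread between anchors.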